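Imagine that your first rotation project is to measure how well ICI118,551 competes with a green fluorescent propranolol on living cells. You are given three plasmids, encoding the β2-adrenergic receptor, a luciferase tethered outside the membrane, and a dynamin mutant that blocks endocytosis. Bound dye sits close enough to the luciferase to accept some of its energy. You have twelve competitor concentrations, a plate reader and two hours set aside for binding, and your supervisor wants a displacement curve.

Do the two-hour binding step on ice. You might think that the dynamin mutant makes room temperature safe, but it closes only the route into the cell. The route out to the surface remains open, and bystander BRET responds to receptor density along with occupancy.

What happens if you leave the plate out? Small amounts of this inverse agonist make the signal go up. Only at higher doses does displacement win, so your fitted midpoint is unreliable. Extra surface receptor is a reasonable guess at the cause, though unproven. Chilling gives you the ordinary downward curve.

So mix the cells with 300 nM tracer and your dilutions, chill, add substrate, and read straight away without washing. Subtract the ratio from wells lacking tracer, and express everything relative to tracer alone. Look for reproducible values above 100% before fitting, and never trim them away. Because cold slows binding, verify that waiting longer leaves the IC50 alone.

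Must you chill every receptor? No. This problem is documented for one pairing, and angiotensin receptors, for example, behave normally at room temperature. With anything new, try both temperatures side by side.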